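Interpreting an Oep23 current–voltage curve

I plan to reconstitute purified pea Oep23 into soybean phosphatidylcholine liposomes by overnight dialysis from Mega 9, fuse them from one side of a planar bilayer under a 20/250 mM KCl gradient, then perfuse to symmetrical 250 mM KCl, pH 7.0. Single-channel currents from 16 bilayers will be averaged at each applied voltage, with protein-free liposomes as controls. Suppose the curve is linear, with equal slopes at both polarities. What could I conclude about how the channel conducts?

Averaging currents by applied voltage comes naturally from recordings on cell membranes, where the cell inserts every channel the same way round. A given voltage then means the same thing to every molecule. Your Oep23 has no such guarantee. Dialysis from Mega 9 can leave it facing either way in the liposomes, and fusion from one side carries that mixture into the bilayers. Protein-free controls cannot reveal this.

Suppose a channel passes 12 pA at one polarity and 8 pA at the other. Reversed copies give 8 and 12, so an even mixture averages to 10 both ways. Even a ten-to-six split among your 16 bilayers gives 10.5 and 9.5, which could easily pass as symmetrical. Strongly preferred insertion would preserve the asymmetry, but you have not established that.

You could therefore report the mean open-channel conductance in symmetrical 250 mM KCl, but the pooled line would not show that Oep23 is ohmic or non-rectifying. Compare current magnitudes at equal positive and negative voltages within each single-channel bilayer. Ratios all near one would support symmetrical conduction over that range, whereas two groups with reciprocal ratios would indicate a rectifying channel inserted both ways. The individual recordings can settle this without new experiments.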